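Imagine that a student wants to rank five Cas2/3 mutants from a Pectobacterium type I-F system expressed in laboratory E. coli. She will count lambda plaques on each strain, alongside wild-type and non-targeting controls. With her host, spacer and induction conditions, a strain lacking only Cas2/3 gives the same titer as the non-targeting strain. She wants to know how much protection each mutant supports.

Question 1. What is the standard analysis, and what can it miss?

Plaque titers are divided by the titer on a non-targeting strain. Because that control lacks both recognition and degradation of the target, it cannot tell which one protects. With the Aggregatibacter actinomycetemcomitans type I-F1 system in E. coli, for example, Cascade suppresses M13 plaques unaided, and an inactive nuclease can pass for an active one.

Question 2. Does that difficulty affect this student?

No. Removing Cas2/3 from her setup restores the full titer, even though Cascade and the targeting spacer remain. Any protection she measures under those conditions therefore depends on Cas2/3. She has no reason to move to plasmid transformation.

Question 3. How should she rank the mutants?

She should titer one lambda stock on all strains in triplicate, leaving the host, spacer and induction unchanged. Dividing each titer by the non-targeting titer gives the efficiency of plating. She should rank the mutants by that value, with the lowest indicating the most protection, and treat differences within replicate scatter as ties.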